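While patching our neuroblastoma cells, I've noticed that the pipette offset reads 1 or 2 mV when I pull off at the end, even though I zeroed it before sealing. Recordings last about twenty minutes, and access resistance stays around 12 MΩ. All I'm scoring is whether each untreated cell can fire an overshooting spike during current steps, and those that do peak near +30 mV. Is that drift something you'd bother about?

No. A drift of 1 or 2 mV over twenty minutes is normal, usually from small changes at the silver chloride electrodes. Your spikes clear 0 mV by about 30 mV, so it can't change your scoring, and your access resistance is stable.

Note the final offset for each cell and carry on. If it starts exceeding about 5 mV, rechloride the wire and check the bath ground.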